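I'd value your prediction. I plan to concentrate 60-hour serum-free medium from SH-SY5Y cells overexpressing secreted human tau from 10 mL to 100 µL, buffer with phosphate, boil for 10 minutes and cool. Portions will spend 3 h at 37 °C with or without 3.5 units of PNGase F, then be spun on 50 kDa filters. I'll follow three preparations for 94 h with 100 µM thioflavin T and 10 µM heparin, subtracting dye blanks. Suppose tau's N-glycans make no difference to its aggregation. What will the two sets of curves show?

Thioflavin T will report on everything in your concentrate, so consider what else differs between the portions. PNGase F is about 36 kDa, and some may remain after the spin, but a few units is ordinarily very little protein beside a hundredfold concentrate of medium. It is unlikely to give appreciable fluorescence.

Other secreted glycoproteins are a more credible concern, because they also lose glycans and may become less soluble. However, boiling will already have aggregated many of them in both portions, and removing the precipitate before splitting would reduce their contribution. To separate the curves substantially, the survivors would have to form new dye-binding aggregates specifically after deglycosylation. That is possible, but a small offset seems likelier.

Tau itself may be well below micromolar, in which case 10 µM heparin is a large excess and fibril formation could be weak. That would flatten both curves equally.

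I would expect broadly overlapping curves, with similar kinetics if they rise at all. Include heparin in the dye blanks, since it can enhance fluorescence, and run non-transfected medium with and without enzyme. You need a signal above that background before treating either overlap or separation as evidence about tau.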